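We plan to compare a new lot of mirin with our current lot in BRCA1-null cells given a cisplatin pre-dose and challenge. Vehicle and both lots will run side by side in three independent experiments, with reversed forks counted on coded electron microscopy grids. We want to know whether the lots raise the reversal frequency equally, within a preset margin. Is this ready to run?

Most people would ask about scorer bias, but your coded grids deal with that.

What caught my eye was an inhibitor whose target works in two processes that feed one count. Trouble follows when the whole change is credited to just one, as when an amyloid inhibitor both blocks one route to protein clusters and neutralises clusters made by another, so that their origin is misassigned. Mirin likewise protects reversed forks, but also suppresses detectable gaps and may turn repriming forks toward reversal. Rescue therefore needn't mean that anything was being degraded.

That may well happen in your pre-dosed cells, but you aren't assigning a mechanism. You are asking whether two bottles have the same net effect, and every action of mirin belongs in that comparison. Run it as planned. Confirm that the current lot raises reversal above vehicle, and accept the new one if the confidence interval for their difference lies within your margin.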